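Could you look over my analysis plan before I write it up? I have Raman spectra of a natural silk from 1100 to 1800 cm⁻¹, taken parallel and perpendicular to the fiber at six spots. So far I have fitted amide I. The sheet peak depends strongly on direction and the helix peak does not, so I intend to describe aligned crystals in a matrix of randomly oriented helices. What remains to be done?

First measure the helical bands at 1266, 1241 and 1416 cm⁻¹. Aligned α- and 3₁-helices have opposite amide I anisotropies, so together they can imitate disorder.

Fit both spectra together, keeping their relative scale, and obtain (I∥ − I⊥)/(I∥ + I⊥) for each peak height, with errors across your spots. Keep "random" only if all three are convincingly near zero too. If 1266 and 1416 cm⁻¹ are polarized, report oriented helices, probably of both kinds. Never lean on 1241 cm⁻¹ alone, as sheets overlap it. How often silks behave this way is unknown, so let these bands decide.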